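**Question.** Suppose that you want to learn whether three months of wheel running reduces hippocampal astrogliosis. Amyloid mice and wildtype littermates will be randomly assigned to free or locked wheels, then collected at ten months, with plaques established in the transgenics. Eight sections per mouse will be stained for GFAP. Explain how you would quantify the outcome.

**Model answer.** Healthier mice ending up in the exercise group would be the obvious objection, but random assignment addresses it.

The difficulty is that one stain reports on two populations. When contributions to a signal shift in contrary directions, little net change appears. Something similar probably happens in chromatin RNA, where leftover excised introns counter the gradient from newly made transcripts and conceal faster splicing.

Here, astrocytes at plaques gain GFAP while distant ones may lose it, so sedentary amyloid mice can have less total coverage than wildtypes despite focal gliosis. If running corrected both changes, it could appear useless or even harmful. Published results point both ways, so the pattern needs checking in the locked-wheel groups.

I would therefore measure clustered as well as total coverage. After applying a common threshold, I would pass each mask through a particle filter, piloting a 1400 µm² minimum and fixing it before comparisons. For each mouse, I would divide summed positive area and summed retained area by summed region area, reporting both for the hippocampus, dentate gyrus, cornu ammonis and stratum lacunosum-moleculare.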